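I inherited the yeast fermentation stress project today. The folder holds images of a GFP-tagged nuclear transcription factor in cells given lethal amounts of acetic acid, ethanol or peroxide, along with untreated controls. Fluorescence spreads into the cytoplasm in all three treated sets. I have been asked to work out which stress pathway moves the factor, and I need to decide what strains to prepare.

Before ordering pathway mutants, I need to know whether this factor is being singled out. Dying nuclei might lose many proteins, and my images would look the same. I'll tag a similarly sized nuclear paralog that shouldn't share its regulation, then image both at matched times before the cells rupture. I must do this for all three stresses, since acid could be selective while ethanol releases both. I'll compare each protein's cytoplasmic fraction with untreated replicates. Wherever only my factor shifts, I'll pursue a pathway. Wherever both shift, I'll record release as not specific to it.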